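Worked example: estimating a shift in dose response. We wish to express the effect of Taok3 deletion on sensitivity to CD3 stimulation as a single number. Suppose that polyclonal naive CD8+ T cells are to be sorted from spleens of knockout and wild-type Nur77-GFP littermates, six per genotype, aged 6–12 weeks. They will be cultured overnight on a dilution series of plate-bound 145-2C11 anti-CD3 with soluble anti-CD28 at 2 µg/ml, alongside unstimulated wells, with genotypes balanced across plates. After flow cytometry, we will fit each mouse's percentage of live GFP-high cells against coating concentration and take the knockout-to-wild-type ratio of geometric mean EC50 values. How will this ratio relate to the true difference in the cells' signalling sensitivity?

I first wonder whether different receptor repertoires could masquerade as different sensitivity. That would matter greatly with peptide stimulation, but 2C11 binds invariant CD3ε and bypasses antigen specificity. Altered thymic selection could still tune responsiveness, although sorting naive cells removes the largest compositional difference. Any remaining tuning is a real property of these cells, even if it arose during development.

Next I ask whether coating concentration tracks the delivered stimulus. Roughly, 50 µl at 1 µg/ml supplies 50 ng of antibody, against a high-binding well's capacity of perhaps 200–300 ng. The plastic should therefore begin saturating at several µg/ml, while I would expect half-maximal responses at around 0.1–1 µg/ml. In that range, a shared adsorption efficiency largely cancels in the ratio. Only an EC50 approaching the coating plateau would seriously exaggerate the shift. Anti-CD28 should not run out either: 200 µl contains about 10¹² molecules, against roughly 10⁹ binding sites or fewer on 100,000 cells.

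Finally, I compare the timescales. GFP appears within a few hours and persists through the night, while first division generally takes more than a day, so proliferation will not inflate the responding fraction. Selective death could distort it, since losing half the responders would turn 50% positive into 33%. However, that requires heavy loss dependent on both genotype and activation, and most naive cells survive one night. Live counts across the unstimulated and stimulated wells would reveal a loss that large.

I would expect the ratio to be a reasonable estimate of the fold shift in anti-CD3 dose needed to activate the reporter under this costimulation, given curves with defined baselines and plateaus. A ratio of three means knockout cells need about three times as much, while a ratio below one means greater sensitivity. It does not measure a fold change in any single biochemical step, and I would report any difference in maximum response separately.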